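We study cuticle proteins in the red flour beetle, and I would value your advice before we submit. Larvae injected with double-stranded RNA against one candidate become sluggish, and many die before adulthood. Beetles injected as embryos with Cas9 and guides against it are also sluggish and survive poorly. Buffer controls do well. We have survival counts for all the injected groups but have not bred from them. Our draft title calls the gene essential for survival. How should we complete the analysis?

Hold the title until you have examined inherited nulls. Sluggishness and death have so many causes that your two treatments could produce matching artifacts. How often this happens is unknown, so check it directly in your beetles.

Outcross the Cas9 survivors and sequence two independent frameshifting deletions of essential coding sequence, checking for overlapping genes. Cross the carriers together and rear their offspring under the original conditions. Search the flour for immobile animals, genotype them along with the rest, and compare the trans-heterozygotes with the expected quarter. If they are depleted or similarly sluggish, claim the corresponding requirement, ideally with rescue.

If they are normal, give each reagent and a control injection to both nulls and wild types. Within each background, calculate the odds of survival with the reagent divided by the odds with the control. Compare these ratios, with a confidence interval. Genetic compensation predicts that nulls are protected, while harm that persists without a functional target is an artifact of that reagent.

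For now, write that the treatments reduced survival and that a requirement remains unconfirmed.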